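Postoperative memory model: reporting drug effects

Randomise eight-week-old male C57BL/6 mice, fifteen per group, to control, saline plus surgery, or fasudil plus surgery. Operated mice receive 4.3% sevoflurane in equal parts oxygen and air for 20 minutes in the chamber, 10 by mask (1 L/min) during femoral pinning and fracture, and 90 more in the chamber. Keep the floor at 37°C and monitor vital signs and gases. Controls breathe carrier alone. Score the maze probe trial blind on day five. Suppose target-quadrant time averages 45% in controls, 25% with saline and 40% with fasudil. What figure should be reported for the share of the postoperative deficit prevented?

Sevoflurane at 4.3% is roughly 1.5 times the minimum alveolar concentration for a mouse, enough to depress breathing over two hours. However, the carrier contains about 60% oxygen, which makes hypoxaemia unlikely, and the animals are warmed and monitored, so serious respiratory depression should be noticed. Some carbon dioxide retention is likely, but both operated groups receive the same anaesthetic. Any contribution it makes is part of the deficit produced by the whole procedure, which is the quantity against which fasudil is being judged. It therefore leaves the calculation unchanged.

The deficit is 45 − 25 = 20 percentage points, and fasudil preserves 40 − 25 = 15 of them. The share prevented is 15/20, or 75%.

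Report that fasudil prevented about 75% of the reduction in target-quadrant time caused by anaesthesia plus surgery. Give the three group means alongside this figure, with a confidence interval for the ratio, which can be obtained by bootstrapping the individual animals' scores within each group.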